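Binding scores are meant to rank antibody variants using computer-built structures. Averaging over many structures steadies the ranking, yet the same score can predict affinity poorly with one building program and much better with another. Possibly one builder explores too few shapes, leaving errors common to all its models.

Brain-scan denoising is meant to remove the effects of head movement. One widely used program starts randomly, and a fresh start can change which cleaning procedure wins. Resampling people from a single run conceals this. In both fields, repetition begins only after an influential step has been settled.

**Exercise.**

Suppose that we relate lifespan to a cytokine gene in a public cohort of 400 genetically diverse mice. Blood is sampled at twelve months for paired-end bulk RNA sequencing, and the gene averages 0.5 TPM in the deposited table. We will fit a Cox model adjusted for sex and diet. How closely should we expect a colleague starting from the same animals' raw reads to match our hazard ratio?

**Solution.** Our calculation starts after someone else's processing, whose uncertainty will be missing from our interval. The deposited table is like one builder's structures or one denoising run, and the colleague may produce a different one. Because pipelines differ by design, the builder is the closer match, and changing seeds would be no adequate test.

We should not count on close agreement. Rules for assigning a handful of reads probably affect the animals' ranks, so an apparently settled association could weaken or strengthen.

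In human TCGA tumours, standard quantifications of a weakly expressed gene can correlate at only about 0.4 and support different survival conclusions. Whether mouse blood behaves this way needs checking. Declare a primary source before examining lifespans, and obtain a second from a different pipeline. On the same mice, calculate Spearman and Pearson correlations, convert each source to z-scores, and fit identical Cox models. Report the agreement and both hazard ratios per standard deviation, which should be similar in direction and size if the finding is robust to this processing.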